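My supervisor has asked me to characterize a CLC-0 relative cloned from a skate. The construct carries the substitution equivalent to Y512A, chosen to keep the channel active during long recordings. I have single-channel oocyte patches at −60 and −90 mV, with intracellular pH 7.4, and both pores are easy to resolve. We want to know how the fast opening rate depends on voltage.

I cannot count on that substitution to hold the slow gate open. In CLC-0 itself, Y512A inactivates repeatedly at −60 mV and pH 7.4, and some episodes end within 200 ms, disappearing into the fast closed-time tail. If I only snip out long silences, I will underestimate opening, perhaps by different amounts at each voltage.

So I need a duration limit. I will look for slow closures at 5 Hz filtering, idealize at 100 Hz, and put the cumulative zero-current dwells on semilogarithmic axes. The first straight section gives me τ₀. Any zero-current dwell over 5τ₀ comes out completely, with its entry and exit. That means about 50 ms for CLC-0, but I must measure it afresh for this channel at both voltages.

From the level times and step counts left over, I get α = (N₀₁ + N₁₂)/(2T₀ + T₁). It should agree with N₁₂/T₁ and 1/(2τ₀), and otherwise I will model inactivation explicitly.

C212S is the cleaner choice in CLC-0. I have no evidence that this carries over to skate, but heavily filtered records of the equivalent mutant would help me judge.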